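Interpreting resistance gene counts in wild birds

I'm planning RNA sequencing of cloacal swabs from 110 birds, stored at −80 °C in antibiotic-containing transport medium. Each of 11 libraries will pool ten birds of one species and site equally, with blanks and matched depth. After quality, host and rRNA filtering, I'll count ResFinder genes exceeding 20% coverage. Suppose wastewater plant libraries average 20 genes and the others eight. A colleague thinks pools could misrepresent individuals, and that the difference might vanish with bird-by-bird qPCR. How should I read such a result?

Let's ride along with a gut bacterium on the swab. It leaves a warm cloaca, lands in medium containing antibiotics and waits to be frozen. If it stays warm, it can induce some resistance genes within minutes, while other transcripts decay. Once chilled, its transcription slows sharply, and at −80 °C it stops. Could that wait create our difference? The bacterium can only express genes it already carries, and swabs from every site meet the same medium. We might nudge a few genes across the detection threshold, but an extra twelve at the plant would need either substantially different handling or a richer stock of resistance genes to begin with. With prompt chilling throughout, the medium is an unlikely explanation.

Next, its RNA joins that of nine other birds. A transcript unique to one bird is diluted tenfold and may be missed, while one heavily colonised bird can supply many genes to its pool. So our count describes what is detectable across ten birds together. But pool size, contributions and depth are matched, so the same rules apply everywhere. One unusual bird could lift one library. To lift several, such birds would have to turn up repeatedly at the plant, which is itself a site difference.

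If we instead take that RNA into individual qPCR reactions, we measure the same molecules with greater sensitivity. We would probably find uneven carriage and some additional weak positives at all sites, but nothing in that step should erase the plant's excess.

With clean blanks and the excess shared across plant libraries, we should read this as a real difference, with about 2.5 times as many detectably expressed resistance genes per ten-bird pool at the plant. Individual qPCR should agree in direction, though not necessarily in ratio, and would tell us how many birds carry each gene.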